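Anyone counting membrane vesicles would naturally assume that detergent abolishes their signal. But an assay that recognises two surface proteins on one particle can read higher after Tween-20, probably because each vesicle breaks into pieces bearing both. A treatment can wreck an object while leaving its detectable parts.

**Worked case**

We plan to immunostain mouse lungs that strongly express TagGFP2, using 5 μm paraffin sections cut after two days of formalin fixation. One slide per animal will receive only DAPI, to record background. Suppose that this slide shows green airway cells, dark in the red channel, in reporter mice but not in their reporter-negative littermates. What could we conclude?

Like the detergent-treated vesicles, this slide counts as a blank only if treatment has erased the signal. Embedding should weaken fluorescence, but an abundant reporter may keep enough. Green confined to reporter animals points to TagGFP2 itself, and subtracting it as background would remove real signal.

Strongly expressed TagGFP2 can survive into paraffin sections, so make direct imaging the first step: dewax, rehydrate, mount with DAPI and view by widefield at matched exposures, skipping heat retrieval. Findings elsewhere are mixed, so confirm that an immunostained adjacent section gives the same distribution. If it reveals many more cells, use antibodies for counting, and always stain before declaring a dark section negative.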